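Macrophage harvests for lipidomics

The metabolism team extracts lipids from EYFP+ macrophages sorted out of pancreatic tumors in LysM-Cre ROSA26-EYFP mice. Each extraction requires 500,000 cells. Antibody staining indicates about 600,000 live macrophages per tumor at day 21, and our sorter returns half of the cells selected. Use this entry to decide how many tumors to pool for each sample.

People usually borrow labeling rates from healthy spleen, but tumor labeling can be far lower, even in Cre homozygotes.

1. Draft the budget cautiously. In mammary tumors, expect roughly half of macrophages and a fifth of neutrophils to be labeled. Results vary between labs, so treat these as placeholders for pancreas.
2. Pilot each genotype at day 21, because the local fraction sets the pool size. Gate macrophages by surface markers, then score EYFP against a Cre-negative tumor-bearing control.
3. Run matching blood and lung. Nearly all alveolar macrophages should be positive, which rules out a failed driver or reporter.
4. Multiply live macrophages by measured labeling and recovery, then divide the requirement by this yield and round up. At 0.5 labeling, each tumor gives 150,000 cells, so pool four.
5. Test genomic recombination in positive and negative cells, since dark cells may have recombined but fluoresce weakly.
6. Drop the EYFP gate if the profile must represent all tumor macrophages, because labeled cells may be atypical.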